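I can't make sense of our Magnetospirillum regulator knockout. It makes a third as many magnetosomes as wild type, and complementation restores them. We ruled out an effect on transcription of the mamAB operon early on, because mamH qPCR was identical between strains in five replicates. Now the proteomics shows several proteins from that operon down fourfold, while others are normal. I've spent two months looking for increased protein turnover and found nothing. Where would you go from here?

I'd reopen transcription. mamH is the first gene of a roughly 16 kb operon with internal promoters, so normal mamH doesn't establish normal expression downstream. Your regulator could control an internal promoter, readthrough or transcript stability.

Map the proteomics onto gene order today. A block of reduced proteins would suggest where the effect begins. Then run qPCR on affected and unaffected genes along the operon in wild type, knockout and complemented strains, using random-primed cDNA and no-RT controls. Your old RNA may do.

If transcripts drop, use 5′ RACE near the boundary, followed by promoter reporter and binding assays. If they're normal throughout, test translation with reporter fusions. Also check whether the proteomics used whole cells, since losses from a magnetosome fraction could reflect failed recruitment. Pause the turnover work meanwhile.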